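When you compare activation times between heart regions by optical mapping, the shape of the upstroke can create an apparent delay. In isolated mouse hearts stained with di-8-ANEPPS and paced from the left ventricle, upstrokes over the right ventricle often rise quickly and then climb slowly to their peak. Timed at half amplitude, these two-phase upstrokes trail electrode times by about 2 ms on average. Taking the usual half-amplitude map at face value would mistake that error for late right ventricular activation.

At least part of the lag arises because the slow phase adds to the total amplitude and pushes the halfway crossing later. One possible source of that phase is the septum, activating at a different time and showing through the thin right ventricular wall. Another is uneven activation within the wall itself, averaged into one signal. The advice is the same either way.

Inspect the upstrokes and mark the two-phase sites before interpreting a delay. Use a fast dye and fast sampling, such as di-8-ANEPPS at 10 kHz, because slow indicators or long frames can blur the phases together. Then retime all sites by the peak of the Savitzky–Golay derivative, which picks out the initial fast phase. Expect this to roughly halve the error at two-phase sites, leaving about 1 ms.

Compare the two maps. If half-amplitude times trail derivative times only at the two-phase sites, that part of the delay comes from the timing criterion. To settle whether the remainder is real, record unipolar electrograms at the same sites and time their steepest downstroke.

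These sizes apply to contact-fiber recordings with di-8-ANEPPS during left ventricular pacing, and they are a guide to scale rather than a correction to subtract. Don't assume that they carry over to camera imaging, other pacing sites, sinus rhythm, thickened right ventricles or larger species. Check the upstrokes there first. In hearts expressing the indicator ArcLight-Q239, up to 3 ms of lag remains even with derivative timing.

For uniform upstrokes recorded with a fast dye, half-amplitude timing matches electrodes on average as well as derivative timing does, and optical maps still give the right broad activation pattern. The right ventricle can also truly activate late. If its upstrokes are uniform with a fast dye and fast sampling, and both timings agree, this artifact is unlikely to explain the delay.

If a right ventricular delay of about 1–3 ms coincides with two-phase upstrokes, retime it by the derivative, report both timings, and attribute it to conduction only if electrodes confirm it.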